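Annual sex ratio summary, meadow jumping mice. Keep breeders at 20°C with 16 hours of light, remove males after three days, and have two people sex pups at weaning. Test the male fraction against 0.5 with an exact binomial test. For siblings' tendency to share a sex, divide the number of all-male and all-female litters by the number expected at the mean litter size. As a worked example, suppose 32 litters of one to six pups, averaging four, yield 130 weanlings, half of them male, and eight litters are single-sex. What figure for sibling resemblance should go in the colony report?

Let's follow the pups into the number. We count them at weaning, so earlier deaths can shrink litters, and our result describes weanlings only. With 65 males among 130, the binomial test gives p = 1, but that says nothing about how the sexes cluster.

Next we replace every litter with one of size four. Its chance of being single-sex is 2 × (1/2)^4, or one in eight. We expect four such litters, observe eight, and get 2.0.

What we left behind is the spread of sizes. For one through six pups, the chances are 100%, 50%, 25%, 12.5%, 6.25% and 3.125%. Small litters add far more than large litters subtract, so using the mean always understates the expectation. A singleton even counts as single-sex without having a sibling.

Is that enough to matter? Suppose we have 3, 3, 4, 7, 9 and 6 litters of sizes one through six. That makes 32 litters and 130 pups, and chance alone predicts about 7.1 single-sex litters, giving a ratio near 1.1. A tighter spread of 1, 2, 6, 11, 9 and 3 predicts 5.5, giving about 1.4. Eight is unremarkable in either case.

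We should not report 2.0, and we cannot calculate the right figure from this summary. We need to drop singletons from both counts, sum 2 × (1/2)^n over the remaining litters at their actual sizes, and divide observed by that expectation. The result will probably be much nearer one. Meanwhile, the report should say that sibling resemblance has not been demonstrated.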